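Few intact nuclei from a frozen shrimp digestive gland may suggest that lysis was too gentle. The reverse is more likely. Thawing in buffer is enough to liberate them, after which routine detergent treatment probably damages the very objects being collected.

Subtractive hybridization, which isolates sequences overrepresented in one sample, also punishes zeal. Extending the first annealing exhausts the free strands required in the second, and the library may fail unless they are concentrated with polyethylene glycol. Each procedure has a point beyond which further treatment reduces recovery.

Worked case.

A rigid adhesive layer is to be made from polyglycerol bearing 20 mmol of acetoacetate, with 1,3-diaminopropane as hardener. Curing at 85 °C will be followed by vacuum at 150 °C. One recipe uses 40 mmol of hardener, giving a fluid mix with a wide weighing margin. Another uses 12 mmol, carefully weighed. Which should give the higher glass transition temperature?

The first recipe presumes that exceeding the requirement costs nothing. But where surplus treatment can spoil an intermediate, yield passes through a maximum. Hardener takes the place of detergent or annealing time, and acetoacetate sites are the resource squandered. At four amines per site, the transition will be lower than at 1.2. The hybridization can be rescued afterwards, whereas stripping does not repair this network.

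The probable reason is that diaminopropane attached through one nitrogen adds to its own enamine. The six-membered aminal then occupies the site without tying chains together, although nitrogen analysis may still appear stoichiometric. Choose 12 mmol, about 0.89 g, and verify the network by rubbery modulus. If a wide weighing margin is essential, use a long ether diamine and accept its lower plateau.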